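To obtain dendritic cells, the immune system's sentinels, researchers grow mouse marrow with a growth factor and harvest after a week. That suits one kind of progenitor. Another peaks only after the second week, probably because it passes through more intermediate stages, and the standard harvest makes it look unproductive.

Veterinary researchers face something similar when measuring the light emitted by stimulated blood cells. Horse samples peak much later than those reported for several other mammals, for unknown reasons, so a conventional short recording misses much of their output. The biology differs, but both procedures let the fast cases decide when everyone's time is up.

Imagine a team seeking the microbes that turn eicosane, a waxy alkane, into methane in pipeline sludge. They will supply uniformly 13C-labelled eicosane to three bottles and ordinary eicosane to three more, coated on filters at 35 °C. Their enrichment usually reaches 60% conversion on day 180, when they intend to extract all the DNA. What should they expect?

One finishing date is being applied to two conditions, though it was established for only one, and any laggard will have its capacity understated. The labelled bottles may resemble the late progenitors, yielding less methane and too little heavy DNA to reveal organisms that are perfectly able to eat wax.

Chemistry alone would predict little difference, since carbon isotope effects amount to a few percent. Yet methanogenic cultures can take many weeks longer on uniformly labelled hexadecane, a shorter relative. The delay is unexplained and doesn't appear with every substrate, so for eicosane it remains a suspicion.

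Methane curves from both treatments would settle it. The team should allow up to a year and harvest each at 60% conversion. If monitoring is impossible, they should stagger controls around days 160, 180 and 205, and labelled bottles around days 190, 250 and 305, then pair them by conversion measured at harvest.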